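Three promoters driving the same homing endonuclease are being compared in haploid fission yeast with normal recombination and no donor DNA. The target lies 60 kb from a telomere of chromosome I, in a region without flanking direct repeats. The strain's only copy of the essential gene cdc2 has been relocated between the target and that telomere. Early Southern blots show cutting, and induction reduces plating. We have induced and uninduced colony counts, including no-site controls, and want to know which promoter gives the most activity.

Let c be the fraction of cells with a break that is not restored, and r the fraction of those that nevertheless form colonies. Adding intact and rescued cells gives

S = (1 − c) + cr.

Survival becomes uninformative when r approaches one. That can occur near a dispensable chromosome end, where the tip is discarded and degradation reaches an inward repeat that recombines to provide a new end.

Here the tip carries the only cdc2 gene. A cell that discards it dies, whether or not it acquires a new end. There are also no flanking direct repeats or donor to offer easy repair. Thus r is small, consistent with the reduced plating, and S ≈ 1 − c. The ordinary killing assay applies.

Plating N cells with efficiency p gives Np colonies uninduced and NptS colonies induced, where t represents effects of induction unrelated to the target. Their ratio is tS. The matching no-site ratio is t, so

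S = (induced/uninduced with the site) / (induced/uninduced without it).

Calculate this for each promoter. The lowest S marks the greatest activity. If all three saturate, shorten induction.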